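In oral bacteria, most genomes that look enriched in predicted G-quadruplex motifs against a genome-wide dinucleotide null stop looking enriched when the null preserves composition within 1-kb windows. Expect to lose about four in five calls. Using only the genome-wide null therefore risks reporting an excess that local composition already accounts for.

The likely explanation is that motif probability rises steeply with guanine content, so smoothing away G-rich patches lowers the expected count. This is only partly tested: the patches may be repeats or motif clusters rather than diffuse background that yields motifs by chance. Either way, run both nulls.

1. Build a baseline null from randomized genomes that preserve each contig's dinucleotide composition. Avoid the formula length × (GC/2)^12, which predicts too few motifs at low GC and too many at high GC.

2. Build a local null that preserves composition within 1-kb windows, although the best window size isn't established. One reasonable implementation is to shuffle within non-overlapping windows, preserving dinucleotides. Use the same shuffle on whole contigs for the baseline, so that only the scale changes.

3. Scan real and randomized genomes identically. Averaging 10–50 randomizations is workable for the baseline; start there for the local null too. If the expected count is near zero, run more and distrust large ratios. Compare observed with expected counts by a one-sided Poisson test, with Benjamini–Hochberg correction across genomes.

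4. Compare the nulls. Similar expectations and the same verdict mean that your conclusion holds at both scales. If only the verdict changes, call it borderline. If the local expectation rises clearly toward the observed count, the excess depends on scale, so report both results. This comparison cannot distinguish diffuse patches from repeats.

5. Wherever either null shows an excess, separately report motifs whose sequence recurs in the genome, because repeats sometimes contribute.

This applies to whole-genome counts of predicted three-tetrad motifs with loops of 1–7 nucleotides and no bulges. Some genomes stay enriched, including Helicobacter pylori and certain Prevotella and Capnocytophaga species. The pattern isn't established for other communities, eukaryotes, non-canonical motifs or promoter enrichment, and counts say nothing about folding in cells. The genome-wide null remains right when your stated question is only whether counts exceed what overall composition predicts. A plain scan is enough for listing candidates for folding experiments.

If the excess survives both nulls, report enrichment without claiming selection. If it vanishes locally, describe it as shared with the surrounding sequence, without concluding that the motifs arose by chance, since the local null includes their own guanines and may absorb real signal. If neither null shows an excess, claim none.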